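In practical experience, acidic Dictyostelium vesicles clump and lose acidity when isolated in buffer containing more than about 25 mM monovalent ions. A salt buffer chosen to imitate cytosol can therefore weaken the very pH gradient you want to study, making pH or weak-base uptake measurements misleading. Results differ between labs, so check this in your own preparation.

One untested explanation is that internal protons exchange for external cations. Another is that salt clumps the vesicles, which then leak after pelleting and resuspension. Low salt makes sense either way.

Isolate in 20 mM HEPES/Tris pH 7.3, 210 mM sucrose, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol, using rapid differential centrifugation at 4 °C. This method yields mildly acidic vesicles, although the recommendation rests on successful use rather than a direct comparison with high salt.

Include 1 mM ATP in the assay buffer to lower internal pH by about 0.3 units. Do not count on ATP to rescue a poor isolation, however. In practical experience, it does not effectively restore acidity lost during slow iodixanol purification, and rescue after salt exposure is not established.

If you need acidic vesicles, split three batches of FITC-dextran-loaded cells between this buffer and yours, matching osmolarity, pH and timing. Inspect for clumps, wash, and promptly measure vesicle pH in the low-salt buffer with and without ATP. Give each preparation a 2 µM nigericin control to collapse the gradient. If your buffer consistently increases clumping or pH, switch. If both preparations are similarly dispersed and acidic, keep yours for isolation. If neither is more acidic than its control, troubleshoot first. This detects the problem, not its cause.

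The salt effect is known from isolating vesicles of strain AX2, and 25 mM is only a guide, so do not assume that other strains or organisms are either affected or safe. Removing the remaining potassium and sodium from the assay buffer does not improve acidity and can change drug uptake. Phosphate buffer remains right for washing intact cells, saline for collecting total membranes for immunoblots, and high potassium for calibrating pH probes with nigericin. When the vesicles must stay acidic, isolate them quickly in low-salt sucrose buffer unless your own comparison shows that your usual buffer works as well.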